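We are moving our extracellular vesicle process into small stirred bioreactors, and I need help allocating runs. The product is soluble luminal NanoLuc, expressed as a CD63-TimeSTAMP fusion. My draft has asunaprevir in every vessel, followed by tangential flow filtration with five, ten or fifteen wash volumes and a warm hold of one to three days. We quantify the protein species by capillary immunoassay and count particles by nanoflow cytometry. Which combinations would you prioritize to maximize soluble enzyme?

Put your runs into what happens in the vessel. Every arm of the draft begins with inhibited NS3, and vesicles formed under that condition keep nearly all their cargo attached despite buffer exchange and long holds. You would probably be comparing peaks close to baseline.

Make the main arm inhibitor-free throughout, with a single vessel at 3 µM asunaprevir to mark the intact fusion. Early cutting costs less than you might fear, as the linker seems to act slowly enough to permit packaging. Add a DnaB mini-intein arm (C1A plus S155D) if you can, since it may raise the soluble yield. Reduced or pulsed dosing is untested and would have to outperform the untreated vessel.

Harvest roughly 48 hours after transfection, apply one standard filtration, and freeze. Load the capillaries with matched particle numbers. Report free peak area divided by the sum of free and fusion areas, but choose the process on free area per particle.

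NanoLuc may not behave like Cre, on which this guidance rests, so retain one small 24-hour hold at 37 °C against an unheld sample.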